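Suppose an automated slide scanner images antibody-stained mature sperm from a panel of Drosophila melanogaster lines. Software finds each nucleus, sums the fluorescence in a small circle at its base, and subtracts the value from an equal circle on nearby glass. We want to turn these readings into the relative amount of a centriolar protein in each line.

Each reading equals T + S + G: target signal, reagent bound locally for other reasons, and general background. Subtracting glass leaves T + S. With most goat or donkey IgG secondaries, S is appreciable at this site, so even T = 0 reads positive. Immature cells can lack S and cannot estimate it. Omitting the primary on mature sperm removes T and exposes the secondary's contribution. Therefore, minimize S by detecting with chicken IgY or alpaca VHH, avoiding mammalian IgG wherever possible. As few such conjugates have been examined, confirm that this control reads near zero.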